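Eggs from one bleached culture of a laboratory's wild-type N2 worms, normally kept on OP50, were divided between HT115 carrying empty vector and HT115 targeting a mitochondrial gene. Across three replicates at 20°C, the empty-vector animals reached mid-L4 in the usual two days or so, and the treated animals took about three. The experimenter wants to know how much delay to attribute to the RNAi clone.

Write the control time as T(control) = U + F, where U is the strain's usual time on OP50 and F is its response to changing food. Treatment adds R, giving T(RNAi) = U + F + R.

In a mutagenized stock, F can be large because of an unrecognized mutation. RB2355's copper importer defect, for example, matters little on OP50 and greatly on HT115 alone. R might then reflect an interaction with the wrong gene. That is why outcrossed mutants are checked against an independent allele on pure HT115, free of even the 1% OP50 that can obscure such a defect.

These animals, however, are wild type from a single culture, and their controls developed on schedule. F is approximately zero, and there is no mutant allele to validate. Ordinary subtraction applies:

R = T(RNAi) − T(control).

Calculate this difference within each replicate, then report the mean and its standard error, s/√3, where s is the standard deviation of the three differences. The clone delays development by about one day.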